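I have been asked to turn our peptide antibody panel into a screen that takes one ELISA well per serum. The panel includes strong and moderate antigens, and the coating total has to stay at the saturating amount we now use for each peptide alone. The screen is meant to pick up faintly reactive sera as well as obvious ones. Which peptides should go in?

The natural move is to include everything that ever detects a positive, but that assumes coverage survives mixing. With N peptides in equal shares, each is supplied at 1/N of its former amount. Their signals generally fail to add, and a serum usually reads lower than on its best peptide alone. Some positives drop out, which matters for the faint sera I am supposed to catch.

So I should rank the peptides by strength and mix only the leaders. Even those can lose sera, and pooling has gone better in some labs than in others, so I need my own comparison.

I will run about 15 positives, including weak and single-peptide reactors, plus negatives, in both formats with identical detection. The mixture gets its own cutoff from the negatives, at matched specificity. Then I will count the lost positives. Too many means trying fewer or stronger peptides while we keep separate wells, and an acceptable count means confirming on independent sera before switching.

My first trial mixture will contain only the strongest peptides.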